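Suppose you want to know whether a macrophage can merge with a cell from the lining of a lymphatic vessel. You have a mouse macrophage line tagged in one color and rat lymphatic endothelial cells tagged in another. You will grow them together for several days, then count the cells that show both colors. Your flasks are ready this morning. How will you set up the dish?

Most of you would reach for medium with ten percent serum and keep everything well fed. You would get beautiful cultures and hardly any hybrids. Take the serum away, and with RAW264.7 macrophages the double-positive share can rise from a percent or so to nearly a third. Deprivation may imitate stressed tissue, although that explanation is unproven.

So give them serum for just one night. Seed one macrophage per two and a half endothelial cells, close enough to touch, in five percent serum. Next day, wash three times with DPBS free of calcium and magnesium. Then supply low-glucose DMEM with one percent low-endotoxin, fatty-acid-free bovine albumin, and keep serum and growth factors out for five days. Leave one dish in ten percent serum as your negative control.

Now gate on live singlets, divide the two-color count by everything bearing the endothelial label, and multiply by a hundred. Remember that hungry cells may die, and macrophages eat the dead. Check viability, and look for both colors filling a cell with several intact nuclei.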